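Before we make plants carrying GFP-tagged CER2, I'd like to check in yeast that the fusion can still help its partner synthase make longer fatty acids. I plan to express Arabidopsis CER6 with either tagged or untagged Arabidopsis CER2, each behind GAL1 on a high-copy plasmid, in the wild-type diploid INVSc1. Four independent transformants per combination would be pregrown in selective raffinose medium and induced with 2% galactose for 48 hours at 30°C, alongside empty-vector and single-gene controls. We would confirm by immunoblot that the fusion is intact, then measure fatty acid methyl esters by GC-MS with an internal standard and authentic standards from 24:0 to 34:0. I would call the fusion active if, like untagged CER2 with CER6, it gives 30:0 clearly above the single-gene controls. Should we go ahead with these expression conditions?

Wild-type yeast suits this test because its own elongation system supplies 26:0 and makes very little beyond it. CER6 should extend that mainly to 28:0, with CER2 allowing the next step to 30:0. The host also provides the reductases and dehydratase, so its native pathway gives you substrate and supporting enzymes with little background at the peak you care about.

I would expect enough product to measure. Ten milligrams of dry cells should contain a few hundred micrograms of fatty acids, including a few micrograms of 26:0. Even if 30:0 reached only a few percent of that pool, you would have around 100 ng, or about a nanogram per injection from a 100 µL extract. That is within ordinary GC-MS reach, and your authentic standards will establish where the longer esters elute and how well they respond.

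The induction also looks sound. INVSc1 responds to galactose, and raffinose pregrowth avoids glucose repression. The cells may use much of the galactose by 48 hours, but just three doublings after induction would mean that nearly ninety percent of the biomass was made with the genes switched on, and fatty acids already built into lipids should largely persist. Plasmid copy number will vary, but four transformants should show that scatter, which is unlikely to obscure a product that is nearly absent from the controls.

A false positive could come from CER6 making some 30:0 alone, or from cleavage releasing untagged CER2. Your single-gene controls deal with the first, and the immunoblot would reveal substantial cleavage. Strong expression could hide a partial loss of efficiency, but you are asking whether the fusion can still work, and your criterion claims no more than that. If it fails, the untagged pair will tell you whether to blame the fusion or the expression system.

I am fairly confident that this will give you a clear answer, so go ahead with the conditions as written.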